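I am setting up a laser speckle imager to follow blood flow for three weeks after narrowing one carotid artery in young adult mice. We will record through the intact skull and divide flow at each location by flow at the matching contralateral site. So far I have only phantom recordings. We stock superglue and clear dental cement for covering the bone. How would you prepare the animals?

Cover the bone with NOA61 optical adhesive and glass. Superglue and cement cure spontaneously, often preserving defects that look black on flow maps and ruin both sides' ratio. NOA61 remains liquid while you fix mistakes.

Put a drop centrally on dry skull, lower a coverslip, and top up the edges. Chase out all bubbles under magnification, then protect the eyes and apply UV until solid. Forgo pretreatment, as EDTA brings no evident benefit and urea/detergent windows usually cloud within weeks. Results elsewhere are inconsistent, so inspect pilot windows weekly.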